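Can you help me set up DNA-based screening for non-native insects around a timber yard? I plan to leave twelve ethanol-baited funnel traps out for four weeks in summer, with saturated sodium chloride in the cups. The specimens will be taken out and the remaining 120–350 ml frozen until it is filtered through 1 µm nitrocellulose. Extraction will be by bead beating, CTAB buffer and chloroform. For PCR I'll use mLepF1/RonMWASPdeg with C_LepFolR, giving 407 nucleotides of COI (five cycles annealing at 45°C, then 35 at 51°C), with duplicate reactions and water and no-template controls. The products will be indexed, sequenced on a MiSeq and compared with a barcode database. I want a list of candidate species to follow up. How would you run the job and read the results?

Your filters will collect scales, gut contents and tissue fragments, so their 1 µm pores needn't retain dissolved DNA. A microgram of insect tissue holds very roughly 100,000 or more COI copies, and weeks of soaking should release far more than that. Even with substantial losses, 40 cycles is ample, although species that shed little may be missed.

Microbes will be collected too, and annealing at 45°C permits some off-target amplification. However, saturated brine suppresses most growth, and these primers favour insect COI. A MiSeq run of roughly ten million read pairs gives a few hundred thousand per reaction across your 24 reactions and controls. Even if 90% were microbial, tens of thousands would remain. You would need nearly complete swamping to lose the list, which is unlikely in well-preserved fluid.

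Rain could weaken that preservation. Saturation takes roughly 360 g of salt per litre of water, so doubling the volume halves the concentration. Keeping undissolved salt in the cups and checking after storms deals with this.

I would run it as planned. Use clean equipment for each trap, keep the specimens in ethanol, and thaw and mix the fluid fully before filtering. Use a second membrane if one clogs, carry water blanks through filtration and extraction, and dilute any extract that amplifies poorly. Choose 2 × 300 sequencing, since the product is about 460 bases with primers. Then trim, merge, denoise, and remove chimeras, sequences with stop codons and non-insect assignments.

Prioritise species found in both PCRs, well above the controls, with roughly 98% or better identity to reliable barcodes and clear separation from native relatives. Keep single-reaction hits to important pests as tentative, and check all names against regional records. You should get a useful candidate list to confirm from the specimens or further trapping. Read counts won't measure abundance, and a missing species may still be present.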